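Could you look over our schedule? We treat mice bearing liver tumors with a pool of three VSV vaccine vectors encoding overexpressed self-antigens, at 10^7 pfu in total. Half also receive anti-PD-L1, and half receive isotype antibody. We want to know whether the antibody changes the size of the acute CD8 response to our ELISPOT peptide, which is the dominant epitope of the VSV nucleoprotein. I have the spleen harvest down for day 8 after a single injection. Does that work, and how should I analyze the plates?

The standard harvest is at days 7 to 10, and its weakness is that it can miss responses to encoded tumor self-antigens. Those can take about a month to become detectable, especially when pooling lowers each vector's dose. Your peptide, however, comes from the viral nucleoprotein. It is foreign, and all three vectors express it, so pooling does not dilute it. Ordinary antiviral timing applies, and day 8 is right.

1. Balance tumor burden between the antibody groups and harvest them together.
2. Purify splenic CD8 cells and plate replicate wells with and without peptide. Include cells from unvaccinated mice as a specificity control.
3. Use several cell densities, because antiviral responses can saturate the wells.
4. From countable wells, calculate (peptide spots − unstimulated spots) × 10^6 / CD8 cells plated.
5. Compare anti-PD-L1 with isotype, treating each mouse as one observation, and report the difference with a confidence interval.

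A day 30 group would measure what remains after contraction, which you are not asking about. Keep your booking.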